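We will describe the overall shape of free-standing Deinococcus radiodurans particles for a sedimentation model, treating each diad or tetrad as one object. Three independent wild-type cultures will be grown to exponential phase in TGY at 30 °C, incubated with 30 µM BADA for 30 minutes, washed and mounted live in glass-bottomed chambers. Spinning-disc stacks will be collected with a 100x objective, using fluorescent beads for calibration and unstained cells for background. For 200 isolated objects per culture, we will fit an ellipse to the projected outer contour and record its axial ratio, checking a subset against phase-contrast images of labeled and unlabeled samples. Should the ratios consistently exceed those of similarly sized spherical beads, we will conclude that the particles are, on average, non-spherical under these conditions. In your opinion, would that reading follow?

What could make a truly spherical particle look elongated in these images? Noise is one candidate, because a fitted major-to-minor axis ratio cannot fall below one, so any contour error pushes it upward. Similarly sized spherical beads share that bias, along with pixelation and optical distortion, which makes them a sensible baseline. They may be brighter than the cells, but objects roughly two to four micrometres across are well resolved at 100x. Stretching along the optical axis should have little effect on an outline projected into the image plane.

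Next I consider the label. Does it show the boundary I need? A wall probe ought to outline the particle, but reasoning cannot tell me whether it labels every wall. On limited experimental evidence in live D. radiodurans, a half-hour BADA pulse has been found to mark the periphery and leave septa essentially unlabeled. Joined sisters can thus look like one cell, which spoils counts and single-cell measurements.

A membrane counterstain would reveal those septa, at the cost of another dye, a second channel and more light exposure for 600 objects. Yet it would only add internal lines that the fit ignores, since each diad or tetrad is measured whole by its outer contour. Phase contrast of labeled and unlabeled samples already checks that contour and any effect of the dye.

I would proceed as planned with BADA alone. Ratios consistently above the bead values would justify describing these particles as non-spherical on average.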